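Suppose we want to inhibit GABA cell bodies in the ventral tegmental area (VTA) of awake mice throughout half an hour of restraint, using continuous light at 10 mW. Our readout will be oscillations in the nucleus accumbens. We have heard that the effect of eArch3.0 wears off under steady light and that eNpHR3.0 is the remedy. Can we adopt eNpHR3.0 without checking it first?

Adopt it, but check it. Light drives the opsin, the opsin lowers firing, and the oscillation reports this indirectly. In this preparation, eArch3.0's effect on the oscillation wanes over one minute, while eNpHR3.0's lasts 30 minutes. That favors eNpHR3.0, but a lasting downstream effect need not mean silent neurons, and laboratories get differing results.

The quantity you need is therefore firing itself. For light-responsive units in a few mice, calculate 100 × light-on rate / light-off rate, early and late, with all rates taken during restraint. Commit to eNpHR3.0 once that percentage stays low throughout.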